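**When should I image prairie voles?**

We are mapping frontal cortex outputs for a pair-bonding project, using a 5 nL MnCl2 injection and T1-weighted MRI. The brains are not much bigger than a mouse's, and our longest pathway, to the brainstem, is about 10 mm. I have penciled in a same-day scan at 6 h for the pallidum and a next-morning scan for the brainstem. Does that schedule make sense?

Start by dividing path length by transport speed. At roughly 5 mm/h, your longest route takes about two hours, so stop assigning scans by distance. A deposit this small can be nearly gone within a day, and later changes reflect continuing supply minus clearance.

Provisionally expect direct targets, including those in the brainstem, to be bright at 6 h and weaker by 24 h. Expect continued gains downstream of a heavily loaded relay, as in the pallidum beyond the striatum. Your schedule could understate both.

These expectations rest on limited mouse evidence, so run a vole pilot. Scan before injection and at 30 min, 6 h and 24 h, adding intermediate times if you need the peak. Align and normalize the images, then calculate 100 × (S(t)/S(30 min) − 1), where S is mean regional intensity. Compare the delayed scans in a mixed model with animal as a random effect. Confirm that the injection site faded, and inspect nearby ventricles for spillover before crediting early brainstem signal to axons.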